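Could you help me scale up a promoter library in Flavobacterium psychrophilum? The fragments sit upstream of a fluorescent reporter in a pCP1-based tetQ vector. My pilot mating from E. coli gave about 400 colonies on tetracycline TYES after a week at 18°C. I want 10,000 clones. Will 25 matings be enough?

You cannot size the library from that pilot. Recipients lacking any plasmid can form hundreds of colonies on those plates within a week, so your real yield could be zero.

First rebuild the vector with aac(6′)-aph(2″) under tetQ's existing expression signals. Redo the pilot on 10 µg/mL gentamicin, treating a plasmid-free donor identically. Expect transconjugants after three or four days, and pick while the control is blank. Restreak a random sample and extract plasmid. Then divide 10,000 by (colonies per whole mating × fraction confirmed) to get the number of matings.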